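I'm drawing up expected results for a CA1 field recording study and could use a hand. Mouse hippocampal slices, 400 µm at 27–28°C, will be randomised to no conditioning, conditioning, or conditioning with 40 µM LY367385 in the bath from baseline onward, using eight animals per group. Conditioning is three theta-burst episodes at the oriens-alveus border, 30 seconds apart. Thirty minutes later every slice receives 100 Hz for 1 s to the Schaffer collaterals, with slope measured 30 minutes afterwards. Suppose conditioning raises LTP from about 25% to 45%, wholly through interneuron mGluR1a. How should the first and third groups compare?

If this study misled you despite tidy baselines, the likeliest place would be the tetanus, because LY367385 is still present then. Should it suppress Schaffer LTP directly, the third group could land at 25% with conditioning intact, and your three groups wouldn't reveal that.

For that to happen, the drug would have to remove nearly half of the conditioned potentiation by a direct action. mGluR1 can contribute to CA1 plasticity under some conditions, but LTP measured 30 minutes after a single 100 Hz train depends mainly on NMDA receptors. The predominant group I receptor in CA1 pyramidal cells is mGluR5, which 40 µM LY367385 largely spares, whereas mGluR1a is concentrated in oriens interneurons. A large direct effect is therefore unlikely. An unconditioned group with the drug would document this if you need to establish the mechanism independently, but its absence doesn't change the prediction.

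On your assumption, put the first and third groups at about the same level, roughly 25% potentiation or 125% of baseline slope, against 45% for conditioning alone. The antagonist should remove the extra 20 percentage points and leave ordinary LTP in place.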